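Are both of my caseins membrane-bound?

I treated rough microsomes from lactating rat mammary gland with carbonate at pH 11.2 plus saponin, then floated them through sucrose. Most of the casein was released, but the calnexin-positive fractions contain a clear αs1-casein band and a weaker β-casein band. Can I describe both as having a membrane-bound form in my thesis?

Carbonate followed by flotation is customary, but casein-filled vesicles retain luminal protein that floats too, even with saponin, DTT and 1 M KCl.

Retest with a buffer that dissociates micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Incubate for 30 minutes at 4°C, pellet at 110,000 g for an hour, wash and refloat. β-casein should clear while some αs1-casein stays. Support for this is qualitative, so verify that the soluble marker protein disulfide isomerase is essentially all released.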